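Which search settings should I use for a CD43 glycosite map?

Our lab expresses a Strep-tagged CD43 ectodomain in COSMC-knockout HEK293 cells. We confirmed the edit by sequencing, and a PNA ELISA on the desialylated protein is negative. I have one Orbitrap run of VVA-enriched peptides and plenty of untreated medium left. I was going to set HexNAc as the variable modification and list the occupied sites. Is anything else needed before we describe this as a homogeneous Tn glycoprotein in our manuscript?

That analysis could call your protein homogeneous even if some of it carries core 1 (Gal-GalNAc), because both the enrichment and the search favor Tn. Mass spectrometry can reveal small amounts of core 1 in PNA-negative material from COSMC knockouts. The evidence is thin and experience varies between labs, so test your own preparation as follows.

1. Consider what you knocked out. COSMC helps the synthase C1GALT1 fold, and the synthase gene is still there. Some folding without COSMC is a plausible but untested explanation. Expect predominantly Tn. If your work depends on having no core 1, disrupt C1GALT1 and confirm the resulting protein's glycans.

2. Go back to the medium and purify through the Strep tag. VVA may have left core 1 peptides behind. Jacalin is another option, as it captures both glycans.

3. Make the most important change, which is to search Hex1HexNAc1 (+365.1322 Da) as well as HexNAc (+203.0794 Da). Make both variable on Ser/Thr, let them share a peptide, and raise the modification cap to cover every possible site.

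4. If you don't desialylate the new preparation, look for m/z 274.092 or 292.103. Should either appear, include sialylated versions, adding 291.0954 Da for each NeuAc.

5. Confirm core 1 matches by looking for the HexHexNAc ion at m/z 366.140 and a precursor shifted up by 162.0528 Da from the matching all-Tn peptide. Place the sugars with ETD or EThcD. Mass alone cannot separate one galactosylated core 3 from core 1 with a Tn elsewhere, so call any unresolved site ambiguous.

6. Examine the peptide data for hexose additions you haven't accounted for, and do likewise with an intact spectrum if you can get one. Glycoforms ionize unequally, so present their ratios as estimates.

If nothing turns up, write that core 1 was searched for and not detected.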